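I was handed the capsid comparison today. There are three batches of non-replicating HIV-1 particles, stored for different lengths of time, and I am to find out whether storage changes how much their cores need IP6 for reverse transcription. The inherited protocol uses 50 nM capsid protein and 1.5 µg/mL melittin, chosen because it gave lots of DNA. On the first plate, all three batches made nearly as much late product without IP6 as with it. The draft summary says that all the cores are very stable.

DNA synthesis can need less melittin than IP6 dependence does. Below about 2.5 µg/mL at our input, late products can appear without supplementation, possibly because partly stripped membrane holds the core together. Our good yield therefore doesn't show that the assay reports capsid stability, and I should hold back that summary.

I'll first confirm that the signal requires dNTPs, to exclude plasmid carryover. Then, with input and buffer fixed, I'll run melittin at 1, 2.5, 5, 10 and 20 µg/mL, each with and without 40 µM IP6, alongside a control lacking melittin. After 16 hours at 37°C, I'll measure early and late DNA.

For each dose, I need late copies with IP6 divided by late copies without it, treated as a lower bound if the denominator is at background. I'll choose a dose where that ratio has leveled off high and supplemented yield stays strong, provisionally 10 µg/mL. If only the unsupplemented signal falls, we were probably disrupting too little membrane.

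The threshold has little evidence behind it and may shift with contaminating lipid, so I'll check all three batches.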